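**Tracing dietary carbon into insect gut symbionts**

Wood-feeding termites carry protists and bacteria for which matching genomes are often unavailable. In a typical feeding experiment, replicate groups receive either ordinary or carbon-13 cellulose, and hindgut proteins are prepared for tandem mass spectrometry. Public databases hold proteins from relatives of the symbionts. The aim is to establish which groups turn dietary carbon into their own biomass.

Discard doubtful sequence predictions before they enter the search database. Run Casanovo on the unlabeled samples, pool its output, and begin with peptides scoring above 0.99.

Keeping everything invites slightly incorrect sequences of the correct mass. Being modeled on the spectra themselves, they can outcompete genuine symbiont peptides and survive decoy filtering. Rejecting them afterward leaves the genuine peptides unidentified, whereas excluding them beforehand can raise the number of correct labeled identifications.

Measure heavily labeled digests as equal mixtures with unlabeled material. Search without enzymatic cleavage at a 1% false discovery rate, and calculate incorporation with MetaProSIP. Report lowest common ancestors supported by three replicated peptides, regarding leucine and isoleucine as equivalent.

A hindgut is more diverse than the communities behind this threshold, so verify it locally. Perform a separate search for each of several cutoffs, review the reassigned spectra, and adopt the cutoff with the most labeled peptides that occur in at least two samples and match plausible relatives. Failure to detect a rare symbiont does not show that it is inactive.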